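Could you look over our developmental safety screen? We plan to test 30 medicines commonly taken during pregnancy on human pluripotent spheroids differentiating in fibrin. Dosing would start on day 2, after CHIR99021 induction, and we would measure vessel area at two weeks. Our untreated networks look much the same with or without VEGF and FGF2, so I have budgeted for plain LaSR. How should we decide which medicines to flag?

An area reading in plain LaSR could clear a medicine that prevents vessel formation under other conditions. In one human line grown this way, DAPT leaves thinner, shorter vessels of similar total area without added factors, but rounded endothelial cells and no evident vessels with them. Supplemented medium alone also misleads, because it understates vessel loss with 250 nM LDN-193189. Your matching controls cannot rule out such differences.

Apply every medicine on days 2–12 in LaSR both with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, refreshing every three days. Give each medium its own vehicle controls, which must form networks. Image on day 6 and days 12–14. Measure final area, branch count, branch length and diameter, and score sheets and rounded cells separately, since vessel measurements can miss them.

This doubles your cultures, so test the medicines in smaller batches if necessary. Budget for both media, and flag any medicine that reproducibly disrupts vessels in either one relative to that medium's controls.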